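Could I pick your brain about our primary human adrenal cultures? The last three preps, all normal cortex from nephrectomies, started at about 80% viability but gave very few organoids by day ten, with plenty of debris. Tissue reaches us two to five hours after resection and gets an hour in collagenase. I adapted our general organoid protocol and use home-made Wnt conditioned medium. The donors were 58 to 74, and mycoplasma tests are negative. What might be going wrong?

If your general protocol uses Matrigel domes, that's my first suspect. Adult cortical cells form organoids by aggregating, which gel probably hinders. Seed them without matrix, about 30,000 per well in low-adhesion 24-well plates, and look for floating organoids within a week.

Given the debris, I'd also suspect the digest. Lipid-rich cortical cells are fragile, and an hour in collagenase can leave single cells that pass a viability count but die over the next few days. Try 1 to 2 mg/mL collagenase with 0.1 mg/mL DNase I for about 30 minutes, collecting released material every 15 minutes and stopping at small clusters. Pipette gently and avoid fine strainers. Adding 10 µM Y-27632 for three days is reasonable.

Next is the medium, since initial growth needs Wnt and EGF, and conditioned medium varies by batch. Check yours with a Wnt reporter or a Wnt-dependent organoid line, and compare it with 200 ng/mL recombinant WNT3A, keeping R-spondin, EGF and FGFs in both.

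Last is ischaemia, which can begin well before resection. Ask for the tissue to go straight into cold medium, and keep the capsule and outer cortex, where the progenitors sit.

On the next prep, cross the two digests with the two media in suspension, keeping a few domes to confirm that the format matters in your hands. Do live/dead staining on days one and three. Early death implicates the digest, or the tissue if every arm suffers, while survival without growth points to medium or gel.

Expansion fades after about passage three and may be modest from older donors, so judge success by ACTH-stimulated cortisol too. If few organoids form, aggregate 3,000 to 5,000 cells per low-attachment U-bottom well.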